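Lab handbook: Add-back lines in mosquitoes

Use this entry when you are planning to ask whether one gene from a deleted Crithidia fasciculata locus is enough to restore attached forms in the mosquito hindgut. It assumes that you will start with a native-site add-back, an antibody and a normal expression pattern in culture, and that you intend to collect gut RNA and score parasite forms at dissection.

Confirm the protein in parasites taken from the gut before calling any gene insufficient. In the related parasite Leishmania major, culture protein and insect-stage transcript can accompany undetectable protein in the insect. This has not been established for Crithidia, and we check as a precaution.

1. Include an add-back of the intact locus. It shows that the defect can be reversed, whereas a locus rebuilt from separate constructs can fail to rescue.
2. Prepare smears when you score the phenotype, so that expression and development refer to the same conditions.
3. Stain single-gene, intact-locus, wild-type and deletion samples together. If the controls fail, correct the assay, since a blank slide then means nothing.
4. Record cell forms along with fluorescence. If the normally expressing form is common but negative, try another construct first.
5. Leave sufficiency open if both signal and that form are lacking, or if you cannot stain. Missing protein could either explain an arrest or result from one.
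6. Record "insufficient alone" when gut protein is normal and only the intact locus rescues.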